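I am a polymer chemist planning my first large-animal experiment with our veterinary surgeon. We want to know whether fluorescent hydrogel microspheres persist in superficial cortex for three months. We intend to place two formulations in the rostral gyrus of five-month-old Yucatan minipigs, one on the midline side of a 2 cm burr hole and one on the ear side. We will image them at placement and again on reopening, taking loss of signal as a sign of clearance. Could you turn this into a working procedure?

Put both formulations on the midline side, one in front of the other, and alternate their order between pigs. At this age the skull thickens and remodels while the brain grows little and tilts relative to it. By three months, expect bone to cover the cortex on the ear side. Whichever formulation you put there would appear to have cleared even if every particle remained.

At the first operation, have your surgeon do the following.

1. Tilt the table 30–45 degrees head-up and bring end-tidal CO2 to 33–35 mmHg to create space.
2. Tuck a flat, clear PDMS disk 5–10 mm beneath the dural edges and glue it to the dura. This keeps healing dura from sticking to cortex. Sutures tear through, unfixed disks wander, and absorbable collagen is no substitute.
3. Inject through the disk into the medial half of the hole, sparing the sagittal sinus and its veins and leaving room for the objective.
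4. Map the deposits against the surface vessels and note their distances from the rim.
5. Fit a rigid polypropylene ring, unattached to the disk, to limit bone and tissue ingrowth. Close the skin over it to protect against head rubbing.

At reopening, work in this order.

1. If the whole field is cloudy, check beneath the disk for a new membrane, remove it, and replace the disk.
2. Match the vessel map, remeasure the rim distances, and image from the medial side outward.
3. For any absent deposit, follow its vessels to the edge, extend the hole laterally, resecure the disk, and image again. Count signal as lost only once you can see the cortex that received it.

Support for medial placement is observational, and even central deposits may not be safe. Let the rim distances from your first pig set the offset for the rest.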